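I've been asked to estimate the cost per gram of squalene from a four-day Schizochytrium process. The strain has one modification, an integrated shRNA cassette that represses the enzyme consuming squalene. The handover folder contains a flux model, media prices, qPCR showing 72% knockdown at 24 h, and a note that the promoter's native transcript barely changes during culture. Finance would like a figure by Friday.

Cost depends on titre, and titre depends on how much squalene is consumed late in the run. My only reading is from day one. If I hold it constant, I'll probably make the product look too cheap, since silencing slips in this host even when the promoter looks steady. The absence of an RNA-dependent RNA polymerase may be why, and nobody has added one here.

That enzyme restores something like 20% at 96 h, so I'll use this as a placeholder for the decline. Subtracting 20 points gives 52%, while dividing by 1.2 gives 60%. Residual transcript therefore climbs from 28% of the parent level to about 40–48%, and I need the modelled enzyme capacity to climb too.

I trust the downward trend more than those figures, which don't come from a fitted decay curve. I'll also cost final knockdowns from 37 to 67%, a judgement-based allowance for losing 5 to 35 points, and mark everything as estimated. If profitability flips within that span, I'll request 60 and 96 h qPCR on three independent transformants and the parent before anyone commits money.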